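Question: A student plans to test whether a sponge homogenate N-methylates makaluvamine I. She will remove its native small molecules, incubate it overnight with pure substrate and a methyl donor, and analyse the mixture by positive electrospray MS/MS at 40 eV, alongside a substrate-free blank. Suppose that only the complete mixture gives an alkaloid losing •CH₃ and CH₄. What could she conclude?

Model answer: Contamination by the sponge's own alkaloids is answered by the negative blank.

However, her sample undergoes two reactive treatments, incubation and detection, and she is crediting everything to the first. Forcing conditions often drive unintended changes. Heating amino esters with base to couple them, for example, can also scramble their stereocentres, probably by reversible proton removal. Here, chemistry in the collision cell could make untouched substrate resemble product, suggesting an enzyme where none exists.

She cannot yet conclude that methylation occurred. Makaluvamine I itself loses •CH₃ and CH₄ at this energy, apparently through rearrangement, despite having no methyl group. She should look for a precursor shifted from 188.0818 to 202.0975, with core-retaining fragments also heavier by CH₂, and run substrate alone for comparison. That would support a putative N-methyl product. Locating the methyl requires NMR or a standard matching in retention time and spectrum.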